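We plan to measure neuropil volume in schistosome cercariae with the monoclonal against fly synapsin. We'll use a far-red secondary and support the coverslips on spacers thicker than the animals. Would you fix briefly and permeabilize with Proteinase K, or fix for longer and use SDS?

Flattening is the obvious threat to a volume measurement, but your spacers take care of it.

What remains is whether the thing you measure survives its preparation. Disruptive steps claim unstable features first, making them look scarcer than they are. A cross-linked protein complex, for instance, can be intact in solution yet fall apart on a native gel, possibly because a weakened contact gives way during the run.

Here the disruption would be digestion, and the vulnerable feature is the labeling that defines the neuropil's edge. If that fades, your volumes could read too small.

Choose the second option. Proteinase K reduces synapsin staining, probably through epitope damage that can masquerade as poor penetration. Even short digestion often erases neural tubulin labeling while flame cells persist, so a bright specimen is no guarantee. Use 4% formaldehyde for 2 hours, rinse, and follow with 1% SDS in PBS for 20 minutes, keeping protease out entirely.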